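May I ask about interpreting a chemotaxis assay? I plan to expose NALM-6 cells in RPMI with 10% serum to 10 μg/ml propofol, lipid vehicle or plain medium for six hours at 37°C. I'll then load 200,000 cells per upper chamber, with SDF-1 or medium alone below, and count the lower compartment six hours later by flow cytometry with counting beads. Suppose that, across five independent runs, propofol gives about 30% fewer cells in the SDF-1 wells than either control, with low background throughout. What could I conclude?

A lower-chamber count could mislead if propofol killed cells, because neither the vehicle control nor low background would reveal a smaller viable input. To explain the whole result, roughly 30% more cells would have to die or become moribund during exposure and migration. The dose is about 56 μM, with some held by serum protein and lipid, and substantial killing generally needs higher concentrations or longer exposure. Losses that large are unlikely here, and annexin V with a viability dye on cells kept in parallel would readily confirm this. Slower proliferation is also insufficient, since loading is equalised and a line doubling in roughly a day and a half grows only about 12% in six hours.

Lipid could itself alter migration, but the vehicle arm matches plain medium, which argues against that explanation.

The supported conclusion is that six hours of 10 μg/ml propofol reduces NALM-6 migration towards SDF-1 by about 30% under these conditions. The assay does not distinguish impaired CXCR4 signalling from reduced general motility, as background migration is too low to show a decline. Surface CXCR4 staining and a motility measurement would address that mechanism.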